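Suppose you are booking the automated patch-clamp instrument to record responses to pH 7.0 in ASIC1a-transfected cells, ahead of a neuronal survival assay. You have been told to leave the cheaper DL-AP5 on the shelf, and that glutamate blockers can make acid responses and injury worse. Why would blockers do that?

1. Load 50 µM pure D-AP5. L-AP5 and glutamate bind ASIC1a directly, and the racemate and glutamate raise its open probability in mild acid. D-AP5 does not enlarge the current.
2. Match solutions within 0.02 pH units after dosing, because protons gate this channel.
3. Do not read failed rescue as excluding glutamate. Even D-AP5 with NBQX and LY341495 increases ASIC1a-dependent death in mouse cortical cultures lacking oxygen and glucose at pH 7.0. Whether accumulated glutamate or something else, such as lost protective signalling, causes this is unsettled.
4. To expose ASIC1a's contribution, duplicate the survival assay's blocker and vehicle wells with 100 ng/ml PcTX-1.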